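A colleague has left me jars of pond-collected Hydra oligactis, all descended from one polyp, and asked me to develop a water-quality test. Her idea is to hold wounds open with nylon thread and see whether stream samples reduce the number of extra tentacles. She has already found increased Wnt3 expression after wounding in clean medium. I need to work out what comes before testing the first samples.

A test based on fewer tentacles needs animals that make them in clean medium, and her expression data cannot establish that. Among laboratory strains, Basel, 105 and AEP all raise Wnt expression, yet only the first two form ectopic heads after impalement. That knowledge is limited, and I cannot assume where a different species falls.

I will run her clone alongside Basel without stream water. Both will lose head and foot, then immediately spend 12 hours impaled across the mid-column. Intact impaled animals will provide the negative control, and I will tally ectopic tentacles per polyp four days after injury. If Basel responds and her clone does not, I will use Basel for the test. Otherwise I might blame pollution for an inherited lack of response.

If we prefer aboral wounds, I will thread trimmed animals lengthwise for 12 hours and then discard the oral half, whose regeneration would suppress the signal. Only after measuring a usable baseline will I decide how many polyps each water sample needs.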